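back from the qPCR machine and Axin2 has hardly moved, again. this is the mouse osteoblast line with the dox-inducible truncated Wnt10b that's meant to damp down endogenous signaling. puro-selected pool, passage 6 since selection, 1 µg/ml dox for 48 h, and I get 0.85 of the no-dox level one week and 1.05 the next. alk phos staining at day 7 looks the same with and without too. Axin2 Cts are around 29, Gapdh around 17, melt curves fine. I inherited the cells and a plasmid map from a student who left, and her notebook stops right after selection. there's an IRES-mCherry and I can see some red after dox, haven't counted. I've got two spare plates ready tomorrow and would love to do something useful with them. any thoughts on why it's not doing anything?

My best bet is that there's little endogenous Wnt signaling to inhibit. Axin2 sitting 12 cycles behind Gapdh may already be near its floor, and 0.85 and 1.05 both look like no change. Next likeliest is that only a minority of the pool induces, followed by a truncation that never worked.

Use one plate to test the assay. Give half the wells dox for 24 hours, then add vehicle, a submaximal Wnt3a dose (about 25 to 50 ng/ml) or 100 nM LGK974 for another 24, keeping dox on. If LGK974 alone doesn't lower Axin2, there's no ligand-driven baseline to suppress. If dox blunts the Wnt3a response, the construct works, though a negative needs retesting against full-length Wnt10b.

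Use the other for 48 hours with and without dox, and count mCherry-positive cells, ideally by flow. If fewer than about half are red, sort the bright ones and freeze early stocks. Save lysate and medium for a blot if you have a tag or suitable antibody, since mCherry doesn't prove the Wnt fragment is stable.

If induction is good but nothing is inhibited, amplify and sequence the insert from the cells, and fall back on Dkk1 for canonical signaling or siRNA for Wnt10b specifically. I'd hold off on more alk phos until Axin2 moves.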